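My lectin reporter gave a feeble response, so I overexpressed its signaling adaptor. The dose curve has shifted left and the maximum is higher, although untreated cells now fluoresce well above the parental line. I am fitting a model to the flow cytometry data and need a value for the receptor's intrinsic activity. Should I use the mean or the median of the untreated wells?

Every cell carries glycans, so an untreated lectin reporter is already surrounded by potential ligands. Extra adaptor probably amplifies their recognition, and either statistic would then overestimate intrinsic activity.

Establish receptor dependence using parental, receptor-only, adaptor-only and double-expressing cells. Next, pick a monosaccharide that fills the binding site without clustering receptors, plus one that does not bind. With dectin-2, these are mannose and galactose at 25 mM each. Give cultures about two days in either sugar or normal medium, because GFP is long-lived, and read them after a further 16-hour mock stimulation.

Selective suppression by the competitor supports a model term for endogenous ligand, provided an unrelated pathway still works normally. Treat what remains as an upper limit on intrinsic activity, since blockade and GFP clearance may be incomplete. Evidence across lectins is limited, so your own receptor needs this check.

Keep the single-cell distributions too. Calculate capacity, the mutual information between dose and fluorescence maximized over dose probabilities, for both lines. Your taller, left-shifted curve may carry less information if noise has grown.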